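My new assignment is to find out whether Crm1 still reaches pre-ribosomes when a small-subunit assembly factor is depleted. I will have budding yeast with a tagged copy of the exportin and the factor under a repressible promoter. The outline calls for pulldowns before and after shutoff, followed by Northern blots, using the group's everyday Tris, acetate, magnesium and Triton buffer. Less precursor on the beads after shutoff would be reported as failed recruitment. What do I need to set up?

I can't measure a loss until the undepleted sample gives me something to lose. Our kind of buffer serves assembly factors well, but a Crm1 pulldown in it can come up empty of pre-ribosomes. My first job is therefore to see both bait and known cargoes, 20S and 27S, before shutoff.

Crm1-GFP does pull down 35S, 27S, 20S and 25S, with no Ran supplied, in this mixture: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. I'll make it with nothing omitted and run it beside ours.

I'll break undepleted tagged and untagged cells in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide. From each lysate, 15 A260 units in 250 µl go into 500 µl of each buffer carrying 600 U/ml RNase inhibitor, with detergent topped up to 0.2%. Then come two hours at 4°C on 25 µl of affinity beads and four washes in the same buffer. A fifth goes to the Western and four fifths to Northerns, which I'll compare at matched bait levels. I also want tagged Pwp2, whose pattern in phosphate is 35S and 23S without 20S, 27S or 25S.

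What could I put in the report? If the pilot favors phosphate, "known cargoes were enriched in phosphate buffer but undetectable in Tris buffer" would be safe. "Phosphate preserved Ran-GTP" would overreach, since our buffer might instead pull weakly bound Crm1 off regardless of Ran. Crediting one ingredient, or calling particles recovered in EDTA intact, would also go too far.

For the depletion itself, I'll normalize to input RNA as well as bait, since shutoff can change precursor levels. I'll use our buffer if it passes the cargo check, move to phosphate if only that passes, and postpone the shutoff until one does.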